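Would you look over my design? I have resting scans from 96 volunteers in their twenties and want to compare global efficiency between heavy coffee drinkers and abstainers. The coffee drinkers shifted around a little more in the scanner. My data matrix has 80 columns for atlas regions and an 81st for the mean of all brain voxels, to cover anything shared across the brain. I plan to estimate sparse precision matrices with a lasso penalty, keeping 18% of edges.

That 81st column will not protect your comparison. Graphical lasso metrics depend on motion at around 5–25% density, with or without a global node, so extra movement could pass for a coffee effect. Only denser graphs largely escape this. Instead, use column 81 as a regressor: regress each regional column on it, with an intercept, and fit the network to the 80 residual series. This should reduce the dependence. Because the evidence is limited and regression can distort group differences, also run without it and compare how strongly efficiency follows mean framewise displacement.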